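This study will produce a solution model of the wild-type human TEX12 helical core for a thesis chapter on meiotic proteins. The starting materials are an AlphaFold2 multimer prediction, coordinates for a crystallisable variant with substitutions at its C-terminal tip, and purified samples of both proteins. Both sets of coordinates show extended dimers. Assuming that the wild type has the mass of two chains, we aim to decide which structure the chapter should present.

Such datasets arise when a protein is mutated to obtain crystals while its mass is measured on the original sequence. In the TEX12 core, those mutations change the assembly. The variant that crystallises as a dimer is an extended tetramer in solution, whereas the wild type is a compact dimer, as little as half the modelled length.

We will first assign every dataset to its exact sequence and measure both proteins by size exclusion with multi-angle light scattering at about 1 and 10 mg/ml. Differing chain counts at either load will bar transfer of the variant's fold. Equal counts will leave shape undecided.

The deciding measurement will be size-exclusion-coupled small-angle X-ray scattering of the wild type, loaded above 5 mg/ml. Length will be the maximum dimension of the distance distribution, P(r). The cross-sectional radius, Rc, will come from the linear region of ln[qI(q)] = constant − q²Rc²/2, with intensity I and scattering vector magnitude q. Our empirical benchmarks will be 8–9 Å for two helices and 10–14 Å for four.

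An extended model must match length, Rc and the entire curve to be retained. For a short, four-helix-thick dimer, we will fit hairpin models and present the best as the likely arrangement.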